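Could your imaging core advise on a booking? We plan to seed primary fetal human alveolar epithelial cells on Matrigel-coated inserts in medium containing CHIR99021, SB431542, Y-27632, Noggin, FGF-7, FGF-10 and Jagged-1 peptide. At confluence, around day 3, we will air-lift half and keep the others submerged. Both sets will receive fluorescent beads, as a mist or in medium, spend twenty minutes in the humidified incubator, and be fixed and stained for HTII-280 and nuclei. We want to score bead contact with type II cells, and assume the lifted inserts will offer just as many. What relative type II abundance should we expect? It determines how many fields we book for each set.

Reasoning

The deciding quantity is how long the two sets differ before fixation. As described, they share the same cells, coating and medium until confluence, and are then lifted, given beads and fixed after twenty minutes. Any loss of type II identity during the first three days should affect both equally.

Air-lifting does change conditions quickly. Oxygen takes tens of minutes to diffuse through a few millimetres of medium but crosses a thin surface film in under a second, and growth factors now arrive only from below. Fetal alveolar cells are plastic, so these changes could eventually shift their fate despite the supportive medium. However, differentiation and proliferation take many hours to days. Even if the HTII-280 signal began decaying immediately with a half-life of twelve hours, twenty minutes would remove only about 2%, too little to change which cells score positive.

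Drying could act faster, but a humidified incubator and medium beneath the membrane make serious injury unlikely over this interval. Beads delivered as a mist will reach the surface much more efficiently than beads settling through medium, which affects contacts per cell but leaves the number of available type II cells unchanged. Sparse beads are also unlikely to hide an apical stain covering most of a cell's surface.

The expected type II abundance is therefore about one to one, with variation between inserts probably exceeding any effect of lifting. Confidence is high for bead exposure directly after the lift, though the estimate would not carry over to inserts matured at the air interface for days. Go ahead and book equal numbers of fields for both sets.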